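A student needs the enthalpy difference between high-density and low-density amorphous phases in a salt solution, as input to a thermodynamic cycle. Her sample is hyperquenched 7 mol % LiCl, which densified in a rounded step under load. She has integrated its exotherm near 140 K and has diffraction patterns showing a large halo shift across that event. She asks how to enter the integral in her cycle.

Compression stores enthalpy, which escapes once molecules can move. Salt-dominated glasses become mobile near water's transformation temperature, so relaxation alone can produce her observations. Two phases, however, should soften at different temperatures.

She should therefore scan a pressure-annealed sample just past the exotherm, anneal at 128 K for 30 minutes, cool, and rescan. A separate first-scan glass transition near 120 K supports her cycle. One large transition near 140 K in both scans, matching concentrated LiCl, indicates a relaxation enthalpy. The rescan alone cannot decide. Published findings vary, so she should cross-check with diffraction during warming.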